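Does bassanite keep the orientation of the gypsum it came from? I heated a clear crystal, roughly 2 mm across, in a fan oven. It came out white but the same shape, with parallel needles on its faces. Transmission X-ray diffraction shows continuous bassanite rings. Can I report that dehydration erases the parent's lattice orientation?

Not yet, because the outcome depends on crystal size. Even at 1–2 mm, water apparently gets trapped inside, dissolves gypsum and precipitates randomly oriented bassanite, however well the oven is ventilated. Your X-rays mostly sample that interior, while the needles show only the surface.

Grind fresh gypsum before heating, pass it through a 35 µm sieve, and heat it for one hour at 130 °C. Promptly record brief electron diffraction exposures from several grains. Single-crystal bassanite spots from a porous grain that began as one crystal support inherited orientation.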